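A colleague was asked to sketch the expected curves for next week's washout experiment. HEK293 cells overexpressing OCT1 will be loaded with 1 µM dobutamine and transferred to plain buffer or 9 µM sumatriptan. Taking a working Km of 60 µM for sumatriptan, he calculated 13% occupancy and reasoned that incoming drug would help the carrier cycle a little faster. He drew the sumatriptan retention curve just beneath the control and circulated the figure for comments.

Redraw the sumatriptan curve above the control, at roughly twice the retained dobutamine from two minutes onward. Sumatriptan can inhibit dobutamine efflux well below its uptake Km. The 13% describes only the outer face, whereas the drug also accumulates inside, where it may block export. Then check the prediction as follows.

1. Estimate internal sumatriptan as Vmax × S/(Km + S), multiplied by time and divided by cell water, with S the outside concentration. An illustrative influx of 240 pmol/min/mg into 6 µL/mg gives up to 40 µM in one minute.

2. Run uptake with 2 µM probe and 20 µM partner, then swap roles, since interactions can be asymmetric. Percent inhibition is 100 × [1 − (treated − empty vector)/(untreated − empty vector)]. Finding no inhibition does not rule out a large efflux effect.

3. Leave values outside 0 to 100% unclipped. Reproducible negatives mean enhanced accumulation and support the higher curve, while values over 100% may reflect stimulated efflux. Confirm enhancement across roughly 0.3 to 50 µM of both drugs.

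4. Load for 60 minutes, wash twice, and add buffer with or without sumatriptan. Report treated-to-buffer ratios of remaining dobutamine at 2, 5 and 10 minutes.

5. Sample at zero and 30 seconds too. With equal loading, doubling by two minutes means controls have already lost at least half. Single-exponential loss gives ln(ratio) = (k_buffer − k_treated) × t, so a jump followed by a plateau requires another model.

6. Repeat in empty-vector cells and measure cellular sumatriptan. If this becomes a counterflow screen, verify negatives by direct uptake.

Evidence for the doubling is limited to this pair at one set of concentrations in overexpressing cells, and the site of inhibition is unproven. Expect less with low expression or dominant passive diffusion. Other pairs may stimulate efflux or do nothing.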